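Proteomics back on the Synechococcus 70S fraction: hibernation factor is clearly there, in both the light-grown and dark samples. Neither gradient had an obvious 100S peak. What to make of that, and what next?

The likeliest reading is that you have factor-bound 70S monomers. Cyanobacterial LrtA belongs to the long HPF family, but that doesn't guarantee dimers stable enough to survive a gradient. Finding it in the light is reasonable too: proteomics detects small amounts, and growing cultures contain idle ribosomes. Occupancy could still differ greatly between your samples.

I'd proceed in this order:

1. Normalise the factor's intensity to ribosomal proteins in your existing data. iBAQ gives a rough stoichiometry, separating trace binding from substantial occupancy.
2. Check that it peaks with 70S across the gradient, by western or targeted MS, ideally in three cultures per condition. A tail from the top suggests carryover.
3. Test for fragile dimers. Split fresh dark lysate, mildly crosslink half in HEPES buffer, and run both with 10 to 15 mM magnesium. A 100S peak only after fixation suggests labile dimers, provided it is absent from an lrtA deletion control. Harvest cold and in darkness, since light can quickly restart translation.
4. Collect a small cryo-EM dataset from each dialysed 70S fraction, and classify for factor versus tRNA occupancy. Also look for pairs with a consistent contact between their 30S subunits. Long HPF can itself be a dimer, so a ribosome carrying it may capture a partner after fractionation, though this is uncertain for LrtA. If you see pairs, rerun that material on a gradient: a new 100S peak shows they exist before freezing, though not necessarily in the cell.

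If the samples still look alike, try longer darkness or stationary phase against a dilute, well-lit culture. High occupancy without dimers, even after fixation, would support hibernation as 70S and be worth pursuing structurally.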